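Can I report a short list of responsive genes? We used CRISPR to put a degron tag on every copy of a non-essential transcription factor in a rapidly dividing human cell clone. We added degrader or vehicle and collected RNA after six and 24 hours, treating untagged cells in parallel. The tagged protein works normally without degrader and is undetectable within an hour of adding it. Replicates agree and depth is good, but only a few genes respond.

Yes. A short list is suspect when an edited pool has grown for a week or more after losing the gene, because overgrowth by functional cells or adaptation can erase an early response. That is not seen everywhere, and you would check by harvesting around day 4. Your cells, however, all kept the protein until you added degrader, and you sampled within hours. There was no long wait in which to lose the signal. Run your standard analysis, account for degrader effects using the untagged cells, and report the list for those times and conditions.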